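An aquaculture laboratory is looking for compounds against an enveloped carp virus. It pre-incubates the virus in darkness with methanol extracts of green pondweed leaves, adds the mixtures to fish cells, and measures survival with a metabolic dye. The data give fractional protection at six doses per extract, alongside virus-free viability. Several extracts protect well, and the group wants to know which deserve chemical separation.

Start with what enters the well. Chlorophyll breaks down to pheophorbide A, so alcoholic leaf extracts usually carry some. Tens of nanograms per milliliter can inhibit enveloped viruses, even with dark incubation.

An extract at dose D with pigment mass fraction f delivers c = D × f. Thus 40 µg/mL at 0.15% supplies 60 ng/mL, potentially enough to explain all its protection. Ranking raw survival may simply rank pigment content.

Obtain f by HPLC at 650 nm against an authentic standard. To convert c into protection, titrate pure pigment in three independent runs with the same virus, cells and lighting. Fit P(c) = c^h / (EC50^h + c^h), where EC50 gives half protection and h is the slope.

If pigment acts alone, measured protection M equals P(c) apart from error. Unexplained activity is therefore M − P(c). This difference vanishes as P approaches one, so dilute saturated samples. Prioritize non-toxic extracts with M above 0.8 and an excess beyond both terms' uncertainty.

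Excess could still reflect tannins or synergy. Experience across laboratories is mixed, so check that the pigment inhibits your carp virus at the concentrations delivered.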